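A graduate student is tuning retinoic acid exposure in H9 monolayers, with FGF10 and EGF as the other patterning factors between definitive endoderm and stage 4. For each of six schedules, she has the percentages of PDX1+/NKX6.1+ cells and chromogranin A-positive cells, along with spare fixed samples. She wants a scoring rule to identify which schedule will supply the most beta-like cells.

The customary score rewards double-positive cells and penalizes premature endocrine cells, but it wrongly assumes that all double-positive cells are equivalent. The penalty is unreliable too, since a recipe with more early endocrine cells can finish best.

A better rule follows from sorting cells by what they express. When BMP signaling goes unblocked, as here, three groups matter. Group A has PDX1 and NKX6.1 without CDX2. Group B has all three, an intestinal signature that can accompany near failure of induction. Group C has CDX2 without NKX6.1 and occurs even in productive cultures.

Standard staining measures A + B, while total CDX2 measures roughly B + C. Neither isolates B. She must co-stain all three proteins, with a definitive endoderm negative control, and compute B/(A + B).

A large ratio justifies trying 50 ng/mL Noggin over the whole of stages 2–4. A small one only earns a place on the shortlist, because brief stage 2 LDN193189 also suppresses CDX2 yet lacks Noggin's benefit to yield. As the supporting evidence is slim, she should choose by C-peptide+/NKX6.1+ output after a shared induction that includes her original schedule.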